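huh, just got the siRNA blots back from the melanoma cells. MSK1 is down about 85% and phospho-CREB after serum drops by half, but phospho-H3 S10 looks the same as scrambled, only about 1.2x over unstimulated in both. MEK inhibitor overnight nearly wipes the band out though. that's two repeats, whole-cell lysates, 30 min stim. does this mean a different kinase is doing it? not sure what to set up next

Probably, but I suspect most of that band comes from Aurora B in mitotic cells, which can swamp a real MSK response. Overnight MEK inhibition often arrests melanoma cells in G1, so it could erase the band just by removing mitoses. With only 1.2x induction in scrambled, you haven't really tested MSK1 yet, though the CREB result suggests the knockdown works.

Next I'd starve for 24 hours, stimulate for 0, 15, 30 and 60 minutes, and do phospho-S10 immunofluorescence, scoring only interphase nuclei. Set exposure on those and let the mitotic cells saturate. Include MEK inhibitor added just 30 to 60 minutes before serum, and anisomycin at 50 ng/mL as a positive control. Blot parallel wells too, since loss of the band only after overnight inhibition would favour the cell cycle explanation. Probing your leftover lysates for cyclin B1 is a quick first check.

Growth factors can also induce S10 phosphorylation on K9-dimethylated tails, which many phospho-S10 antibodies miss. Evidence is mixed and it may not hold in melanoma, so check by blotting those lysates with a peptide-validated H3K9me2S10ph antibody alongside your usual one.

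If the line is BRAF or NRAS mutant, ERK may stay active without serum, so check phospho-ERK. Anisomycin, which activates MSK through p38, may give you a better window.

Once you have clear induction, repeat with MSK1, MSK2 and double knockdowns, because they can compensate for each other and the dual mark may depend mainly on MSK2. I'd only chase another kinase if the interphase response survives the double. If imaging stays ambiguous, try phospho-H3 ChIP-qPCR at FOS or EGR1.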